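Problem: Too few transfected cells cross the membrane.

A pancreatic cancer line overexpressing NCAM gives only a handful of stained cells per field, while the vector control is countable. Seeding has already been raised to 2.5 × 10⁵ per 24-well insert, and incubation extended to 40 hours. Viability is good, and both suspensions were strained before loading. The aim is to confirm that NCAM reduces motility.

Possible cause: Strained cells can reaggregate on a packed membrane. The more adhesive line then stays above it, which can hide or even reverse a gain in motility. Extra cells and time encourage this.

Remedy: Reduce both, even though counts are already low.

1. Seed about 2 × 10⁴ cells per insert, with a companion set at 2 × 10⁵.
2. Fix both lines at trial times of 4, 8 and 16 hours, within one doubling.
3. Check the top before swabbing. Adopt the shortest countable incubation that leaves both sparse cultures mostly unclustered.
4. Recover numbers by counting the full membrane and adding inserts.
5. Calculate NCAM ÷ control counts for each density at the same time point.

Interpretation: Matching ratios suggest that crowding is not responsible. Report differing ratios separately, relying on the sparse one for individual motility. Adhesion is a likely but unproven explanation for such shifts. To check it, shake single cells in a nonadhesive dish at about 80 rpm for 15 minutes and count clusters exceeding ten cells.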